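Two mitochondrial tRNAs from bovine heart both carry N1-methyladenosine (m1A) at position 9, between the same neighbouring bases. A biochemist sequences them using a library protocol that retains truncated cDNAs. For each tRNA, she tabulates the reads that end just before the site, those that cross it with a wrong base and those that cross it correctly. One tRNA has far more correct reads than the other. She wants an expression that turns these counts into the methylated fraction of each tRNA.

Follow one molecule through reverse transcription. It is methylated with probability f, the occupancy. If it is methylated, the enzyme stops with probability p, crosses with a wrong base with probability q, or otherwise inserts the correct T. That last outcome is indistinguishable from copying an unmodified molecule.

Assume for now no background and equal recovery of stopped and read-through cDNAs. The fraction of reads covering the 3′ neighbour that end there is

a = fp.

Only 1 − a continue, so the mismatch fraction among reads covering the site is

m = fq/(1 − a).

Writing d = p + q for the detection probability gives

s = a + (1 − a)m = fd.

The counts therefore determine only a product. Because d cannot exceed 1, all she can report is s ≤ f ≤ 1. For two tRNAs,

s₁/s₂ = (f₁/f₂)(d₁/d₂).

Reading this as an occupancy ratio requires d₁ = d₂, which shared neighbours do not ensure. The tRNA with more correct reads could be less, equally or more methylated. A standard curve of matching short oligonucleotides leaves the problem unsolved, since its slope is the oligonucleotide's d, which the native tRNA may not share.

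To solve it, first verify that s comes from m1A and correct for background, ideally with RNA from cells lacking the methyltransferase activity. Then obtain f independently. Isolate a fragment containing only the relevant m1A from each tRNA, using an aliquot of the sequenced preparation, because digestion pools all sites. Nucleoside LC-MS with an isotope-labelled internal standard gives

f = (m1A/A) × adenosines per fragment.

Expect about 10% error, and check that each tRNA's sites sum to its intact total. Then d = s/f, reusable semi-quantitatively for that site and protocol alone.

The algebra does not predict how much d varies. Direct evidence is sparse and a role for structure is unproven, so she should compare her own two values of d.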